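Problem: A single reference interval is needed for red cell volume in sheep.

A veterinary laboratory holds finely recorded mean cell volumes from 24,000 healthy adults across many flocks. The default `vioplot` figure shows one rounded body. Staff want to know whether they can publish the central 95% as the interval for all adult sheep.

Action: Check for hidden modes before pooling. Even with this many animals, default `vioplot` can blur together equal groups about 2.5 within-group standard deviations apart, and a pooled interval would suit neither. Run `diptest::dip.test(mcv)`, bearing in mind that heavy rounding distorts it, and redraw with `DataVisualizations::MDplot`. A small p-value counts against one mode despite the original figure. If two peaks emerge, look for their source, such as breed or analyser, before setting limits. Otherwise, record "no evidence of multimodality", which still allows for closely overlapping groups.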